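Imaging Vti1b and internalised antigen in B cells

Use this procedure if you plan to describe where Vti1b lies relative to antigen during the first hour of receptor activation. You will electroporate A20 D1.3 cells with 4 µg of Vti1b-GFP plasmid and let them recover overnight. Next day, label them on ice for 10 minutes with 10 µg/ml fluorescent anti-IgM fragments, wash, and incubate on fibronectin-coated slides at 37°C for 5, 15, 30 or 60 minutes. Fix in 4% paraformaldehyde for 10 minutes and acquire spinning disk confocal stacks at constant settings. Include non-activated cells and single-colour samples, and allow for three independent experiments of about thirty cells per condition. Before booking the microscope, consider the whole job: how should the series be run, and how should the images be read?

Your labelling has plenty of margin. Assuming the fragments are F(ab')2, which you need for crosslinking the D1.3 IgM receptor, 10 µg/ml is roughly 100 nM. That is about 6 × 10¹³ molecules per ml against roughly 10¹² receptors, even at ten million cells per ml. Binding takes minutes, while ice holds back uptake. Cells settle at roughly 0.2–0.3 mm per minute, so a shallow drop on a warm slide makes the five-minute point workable.

You might worry that extra Vti1b alters trafficking and surface receptor or MHC II levels overnight. To spoil this experiment, it would have to block uptake or reroute antigen. Even a twofold change in receptor number would mainly change brightness, and you aren't measuring presentation. Vti1b also needs partner SNAREs to drive fusion, so major rerouting at modest expression is unlikely. Choose dim to moderate expressers and compare their antigen pattern with GFP-negative neighbours.

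Chance overlap deserves attention when you read the images. Resolution is roughly 0.25 µm laterally and 0.7 µm axially, and antigen will gather in a perinuclear region a few micrometres wide where Vti1b already resides. That can raise correlation without the two sharing a membrane, but it still lets you describe their relative positions. Comparing against a locally shifted channel will show how much crowding contributes.

Run the series as written, splitting one labelled batch across the time points and timing from warming. Use the single-colour samples to check bleed-through and the non-activated cells as the Vti1b baseline. Take unsaturated whole-cell stacks at about 0.3 µm steps. Five conditions give about 450 cells, or roughly 8–15 microscope hours at one to two minutes each. Measure three-dimensional overlap per cell, separating peripheral and perinuclear regions. Expect mostly surface and peripheral antigen at 5 minutes, more internal vesicles at 15, and gathering near the Vti1b-rich centre by 30–60. Report this as proximity or colocalisation with Vti1b-GFP, without inferring fusion or function.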